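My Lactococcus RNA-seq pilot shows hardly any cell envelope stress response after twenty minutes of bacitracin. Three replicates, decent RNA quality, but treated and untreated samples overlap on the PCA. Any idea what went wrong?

My best bet is that the effective bacitracin dose was too low. Twenty minutes should be long enough, since envelope responses in Lactococcus usually appear within five to fifteen minutes. Susceptibility varies considerably between strains, and a dose chosen from an overnight MIC may do little to a denser culture. Bacitracin also needs a divalent metal and loses activity in stored solutions. Make it fresh and use zinc bacitracin, or add about 10 to 50 µM zinc sulfate, with matching zinc in the controls.

Before repeating anything, look directly at cesSR, spxB and the Bce-type transporter genes, such as ysaBC, or their equivalents in your strain. A small regulon can be strongly induced without separating samples on PCA. If these genes are up, the treatment worked, and including preparation day in the differential expression model may rescue the pilot. Their expression can also expose swapped labels. If they are high everywhere, suspect that the controls were stressed too, for example by glycine in the medium or slow harvesting.

If they are low everywhere, the next suspect after dose is culture state. Lactococcus acidifies its medium quickly, and cells approaching stationary phase make little new wall. Treat at an OD600 of about 0.3 to 0.4, splitting each culture into treated and control halves. Harvest straight into RNAprotect, or spin briefly and snap freeze without washing.

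The quickest way to settle it is a small RT-qPCR experiment. Measure the MIC in your medium, then try 0, 0.25, 1 and 4 times that concentration, sampling at 5, 10, 20 and 40 minutes while following OD. This will also catch an early response that has faded. Sequence the condition that gives clear induction with slowed growth but no lysis.

Include lactococcin 972 if you can get it, or lysozyme, as a positive control. If only that works, replace the bacitracin. If neither works, check the primers and whether your strain has an intact cesSR.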